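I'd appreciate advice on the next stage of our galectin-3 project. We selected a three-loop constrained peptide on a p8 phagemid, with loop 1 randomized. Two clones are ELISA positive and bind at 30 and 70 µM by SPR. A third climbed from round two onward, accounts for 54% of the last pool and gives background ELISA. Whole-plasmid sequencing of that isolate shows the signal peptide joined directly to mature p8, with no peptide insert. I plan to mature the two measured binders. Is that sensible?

Yes, go ahead with those two. When all hits are this weak, an early, dominant clone is often worth keeping despite negative assays, because many copies of a feeble peptide can drive selection without producing a measurable signal. That explanation requires a displayed peptide. Your third clone has no insert, so it offers neither hidden peptide binding nor loops to improve. A propagation advantage is the likely reason for its abundance, and you can discard it without competition or mapping experiments.

Start from sequence-verified DNA of the two binders so that empty vector does not seed the new libraries. Hold loop 1 constant and randomize loops 2 and 3 separately. At 30 to 70 µM, use p8 for this stage. Afterwards, try about ten improved clones on p3 and build further libraries from those giving more than twice the ELISA background. Watch for insert-free reads in each round. Finally, compare several descendants by SPR as folded synthetic peptides, because ELISA alone will not rank them reliably.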